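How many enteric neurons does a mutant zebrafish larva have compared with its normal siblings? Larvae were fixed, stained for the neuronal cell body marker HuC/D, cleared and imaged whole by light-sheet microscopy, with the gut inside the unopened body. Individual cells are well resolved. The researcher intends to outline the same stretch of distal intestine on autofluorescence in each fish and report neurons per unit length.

These images arise when antibody marks neuronal cell bodies and the light sheet records them plane by plane. With cells well resolved, the count in a region equals the number originally there, minus any removed during preparation, plus any outside structures mistakenly included.

In dissected intestine, the loss term can matter. Outer muscle may peel away with the myenteric plexus and leave a surface that looks normal. If the readout is axonal staining intensity, bright bundles arriving from the mesentery can also add signal. Such samples call for inspecting a 3D surface reconstruction, keeping only wall with its plexuses complete and trimming incoming bundles.

Here the body was never opened. Nothing gripped or pulled the outside of the gut, so the loss from peeling is zero. The readout is a count of cell bodies, so incoming axons contribute nothing either.

The expression therefore reduces to the ordinary count. Blinded to genotype, outline the matched stretch, count its labeled cells, N, and measure its length, L. Calculate N/L for each larva and compare genotypes, with each fish as one replicate.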